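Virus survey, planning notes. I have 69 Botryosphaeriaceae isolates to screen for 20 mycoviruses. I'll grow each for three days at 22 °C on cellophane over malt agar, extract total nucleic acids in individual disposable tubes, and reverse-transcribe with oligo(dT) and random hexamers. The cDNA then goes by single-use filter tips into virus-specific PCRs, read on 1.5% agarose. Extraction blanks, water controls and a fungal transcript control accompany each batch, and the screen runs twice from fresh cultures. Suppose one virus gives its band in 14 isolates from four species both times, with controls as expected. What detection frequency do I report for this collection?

The arithmetic is 14 divided by 69, or 20.3%. What needs weighing is whether the same virus appearing in four species points to an artefact.

Carryover is the first candidate. A finished PCR holds roughly 10¹¹ amplicons, while tens to hundreds can seed a visible band, so even a trace would suffice. However, disposable tubes and filter tips remove the obvious routes between samples, and contaminated reagents should show in the blanks. Sporadic contamination would also have to strike the same isolates twice from fresh cultures while sparing every negative control, which is very unlikely.

Fungal DNA is the second, because total nucleic acid carries it into the PCR. One nanogram of a roughly 40 Mb genome contains about 20,000 copies, enough to amplify an integrated viral fragment. That fragment would have to retain both primer sites at the expected spacing across four species, however. Infection is the likelier explanation, since related fungi can share mycoviruses. Sequencing the bands and running reactions without reverse transcriptase would support a further claim about host range.

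The opposite risk is too little template after three days. These fungi generally grow quickly at 22 °C, and even tens of milligrams of mycelium should yield micrograms of RNA. A virus making up one millionth of 10 ng of input would still supply roughly thousands of copies. Random hexamers cover viruses without poly(A) tails, and the transcript control argues against failed extraction or reverse transcription. Saturation of the PCR affects band brightness but leaves the count of positives unchanged.

The detection frequency to report is 14 of 69 isolates, or about 20%, across four species, reproduced in two independent RT-PCR screens. The denominator stays at 69 because the repeat tested the same isolates, and the figure describes this collection rather than field prevalence.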